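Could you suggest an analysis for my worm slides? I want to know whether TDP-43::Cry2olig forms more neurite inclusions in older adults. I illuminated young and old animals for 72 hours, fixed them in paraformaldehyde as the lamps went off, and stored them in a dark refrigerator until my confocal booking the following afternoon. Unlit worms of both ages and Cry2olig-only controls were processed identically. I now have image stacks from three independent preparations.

Count them in the standard way. An overnight wait matters in living worms, where inclusions that show no photobleaching recovery at six hours can dissolve at about twelve, with the signal later becoming largely nuclear. Your animals were fixed as illumination ended, so the slides preserve that moment and you need no dissolution time course.

1. Hide the sample labels and choose the same identifiable neurons in every group.
2. Apply one size and intensity threshold, and count inclusions along the first 20 micrometers of each intact neurite.
3. Average within each animal and then within each preparation.
4. At each age, subtract the unlit mean from the illuminated mean.
5. Compare those differences between ages, paired by preparation, and give a confidence interval. Repeat for Cry2olig alone to see whether the tag shares the trend.

Report the result as inclusion burden at the end of illumination. If you later move to live imaging, check persistence at both ages yourself, because laboratories have had mixed results on how long inclusions last.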